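Seeing unbroken nerve fibers, you might conclude that the human gene APOE4 does a young worm's egg-laying neurons no harm. Yet many such worms cannot lay eggs properly. Their trouble tracks hooks and bends that the fibers acquire for reasons nobody knows, and a tally of breaks misses it.

An equally misleading blank turns up among enzymes that prepare amino acids for assembly into peptides. A popular isotope test registers them only when their reaction also runs in reverse. A competent enzyme can stay silent, probably because it works almost entirely forwards. In each case, being detected takes more than being affected or active.

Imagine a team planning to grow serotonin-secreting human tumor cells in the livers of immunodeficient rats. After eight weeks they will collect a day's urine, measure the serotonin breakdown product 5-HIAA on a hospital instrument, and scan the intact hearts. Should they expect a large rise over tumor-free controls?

This test also has a second condition attached, and whatever fails it goes uncounted. The fiber had to break, the enzyme had to reverse, and the serotonin has to be broken down along one particular route. If the rats favor another, productive tumors could look idle.

Nobody should bank on a large rise, then. In mice with serotonin-producing liver tumors, 5-HIAA can remain close to normal while the right heart valves enlarge and urinary serotonin climbs severalfold. Alternative disposal is a plausible but unproven reason, laboratories disagree, and rats may behave differently. The team should first measure both substances in 24-hour urine from a small pilot, divide each by creatinine to allow for dilution, and compare the logarithms with controls. If serotonin better separates the groups and follows valve size, it should become their main measure.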